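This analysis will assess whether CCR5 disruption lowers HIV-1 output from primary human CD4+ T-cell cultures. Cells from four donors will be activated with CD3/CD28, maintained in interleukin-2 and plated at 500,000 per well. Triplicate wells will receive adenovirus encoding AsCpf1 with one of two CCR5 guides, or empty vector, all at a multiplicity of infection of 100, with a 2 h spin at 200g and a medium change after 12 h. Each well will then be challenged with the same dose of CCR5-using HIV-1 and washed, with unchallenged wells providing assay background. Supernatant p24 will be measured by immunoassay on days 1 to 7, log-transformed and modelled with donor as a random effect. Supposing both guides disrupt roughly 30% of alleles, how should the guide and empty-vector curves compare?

I first need to convert alleles into protected cells. With 30% disruption, about 9% of cells would lose both copies if alleles were hit independently, and up to 30% if editing were concentrated in the well-transduced cells. Some clustering is likely, and cells with one disrupted copy may be slightly less susceptible. Most targets therefore remain infectable.

Could timing hide the effect? Existing CCR5 protein must turn over after editing, so a challenge straight after the medium change would meet little resistance. But seven days allows several rounds of infection, and later rounds would meet the receptor-depleted cells. That should delay the separation without abolishing it.

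I also wonder whether CD3/CD28 stimulation, which can lower CCR5 and induce competing chemokines, could suppress infection. It would have to hold control p24 near background to spoil the comparison. Activated cells kept in interleukin-2 ordinarily support CCR5-using virus, and all arms share both this treatment and the adenovirus exposure.

I expect both guide curves to rise, but more slowly than the empty-vector curve, and to resemble each other. They should overlap with the control on days 1 and 2, when residual inoculum contributes, and separate from about days 3 to 5. As a rough estimate, 20% fewer successful infections per round, compounded over two or three rounds, gives 35 to 50% less p24 by day 7, or 0.2 to 0.3 log. The gap could narrow if controls exhaust their targets, so I would include a treatment-by-day term to capture this partial protection.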